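A materials chemist might reasonably assume that a sprinkling of dye leaves peptide fibres undisturbed. Yet two peptides can appear more or less mixed depending on which wears which colour, probably because the dyes perturb them unequally.

Microbiologists meet something similar with lipid II, a cell-wall ingredient. A dye position that works for watching one antibiotic cluster it can erase clustering by another, probably by blocking contact. Harmlessness has to be established for each pairing.

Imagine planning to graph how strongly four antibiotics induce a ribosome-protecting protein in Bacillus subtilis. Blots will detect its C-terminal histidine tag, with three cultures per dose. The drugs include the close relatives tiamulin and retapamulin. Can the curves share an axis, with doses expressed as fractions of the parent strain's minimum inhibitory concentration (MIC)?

The tag is this experiment's dye, and each antibiotic makes a fresh pairing. Perhaps because it lies where the protein meets the ribosome, the tag lowers retapamulin resistance about eightfold, although tiamulin resistance holds. Points aligned on the graph would thus represent very different stresses, and stalled cells could pass for unresponsive ones.

Measure MICs for the parent, the tagged strain and a strain lacking the gene on all four drugs. A weakened reporter remains useful if it tolerates much more than the gene-free strain. Choose the doses, and scale the axis, from the tagged strain's own MICs.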